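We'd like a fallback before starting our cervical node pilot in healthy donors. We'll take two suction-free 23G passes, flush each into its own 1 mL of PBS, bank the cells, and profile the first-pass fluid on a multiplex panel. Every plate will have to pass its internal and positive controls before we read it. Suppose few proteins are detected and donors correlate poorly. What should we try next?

Most people would blame the kit, but a failed run would be caught by your controls. Look upstream, where a speck of material goes into a comparatively huge volume. Any shortfall at such a step leaves analytes hovering around the detection limit, appearing in one sample and vanishing in the next. With needle contents diluted some hundredfold, you could mistake poor recovery for protein-poor nodes and abandon a workable method.

Try the first flush of your second pass, and consider making it the default now. Early evidence suggests that it is richer and steadier across donors, maybe because the earlier puncture releases fluid. Don't be put off by a bloody tint, as similarly diluted blood lacks many of the proteins detected there.

Use fresh needles, spin at 400 g for five minutes, and freeze both supernatants separately at −80°C. Process a needleful of each donor's finger-prick blood identically. Then compare the passes on overall abundance, correlation between donors, and proteins undetected in that blood.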